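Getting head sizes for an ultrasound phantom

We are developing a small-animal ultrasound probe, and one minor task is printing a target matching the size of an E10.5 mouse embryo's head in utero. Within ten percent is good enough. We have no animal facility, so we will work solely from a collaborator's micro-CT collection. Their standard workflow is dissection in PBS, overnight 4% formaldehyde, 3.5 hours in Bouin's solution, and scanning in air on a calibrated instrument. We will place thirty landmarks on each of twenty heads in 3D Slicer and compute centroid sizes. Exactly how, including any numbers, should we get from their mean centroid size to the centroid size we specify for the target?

The scans record the size of a head after dissection, two fixatives and exposure to air. Your target should match a living head surrounded by fluid, so we need to consider what could change between those states.

The measuring steps are reassuring. A calibrated scanner gives trustworthy distances, and tissue stands out clearly against air. Small landmark errors mostly average out, and twenty heads should give an adequate mean despite differences in developmental stage. Centroid size is the square root of the summed squared distances of the landmarks from their centre. It therefore scales like a length, provided you use the same thirty landmarks on the target.

Preparation matters much more. At E10.5 the head is very watery tissue, with thin walls around fluid-filled brain cavities. Formaldehyde can change its size, acidic Bouin's solution shrinks soft tissue, and scanning in air allows drying and sagging. Every head receives the same treatment, so averaging cannot remove this bias. Shrinkage of only a few percent would be tolerable, but that is optimistic for such delicate tissue undergoing all three steps.

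The collection cannot reveal its own shrinkage, so the correction has to be a judgement. A loss of roughly 20 to 35 percent in length seems plausible, though results differ between laboratories. Taking the middle leaves about 72 percent of the living size, and one divided by 0.72 is about 1.4. That factor keeps you within ten percent if the true loss lies between about 21 and 36 percent. Because it already describes length, you should not take a cube root.

Multiply their mean centroid size by 1.4 and specify that value for the target, using the same thirty landmarks. Record the factor as an estimated shrinkage correction. I am confident that the scanned heads will be too small, but only moderately sure that this correction lands within your ten percent.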